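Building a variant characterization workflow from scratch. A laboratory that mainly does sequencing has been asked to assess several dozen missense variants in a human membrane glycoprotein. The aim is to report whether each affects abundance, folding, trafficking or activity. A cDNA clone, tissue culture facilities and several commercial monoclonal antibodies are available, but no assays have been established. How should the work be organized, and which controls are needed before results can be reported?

Establish the assays on wild type and known controls first, then run the variants in batches.

1. Choose a readily transfected line lacking the protein, such as HEK293T or a knockout derivative. Add an extracellular tag, preserving any signal peptide, and a coexpressed fluorescent reporter. Confirm that tagging preserves activity, and sequence every plasmid fully.

2. Validate and titrate the antibodies against wild type and empty vector. Seek two conformation-dependent antibodies with distinct epitopes, so epitope loss is not mistaken for misfolding.

3. Measure abundance and trafficking by anti-tag flow cytometry on permeabilized and intact cells at 24 to 48 hours, comparing matched reporter levels. Confirm suspected ER retention by Endo H sensitivity.

4. Assess folding by conformational antibody binding relative to tag signal in fixed, permeabilized cells. Solubilized, captured protein can sometimes look more intact than it does in the membrane, so if you screen by lysate ELISA, retest on cells, including the variants that passed. Neither format is definitive, so report disagreements and weigh them against trafficking and activity.

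5. Measure activity within the assay's linear range, both per cell and relative to surface expression. This is the best step to outsource if it needs specialist equipment.

Every plate needs wild type, empty vector, a benign variant, a retained mutant and an inactive mutant that reaches the surface. Run three independent transfections and set thresholds from the controls beforehand.

Report each property as a percentage of wild type with confidence intervals, marking it unassessable when expression is too low. Clinical reporting also requires calibration against established pathogenic and benign variants under ClinGen's functional evidence guidance.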